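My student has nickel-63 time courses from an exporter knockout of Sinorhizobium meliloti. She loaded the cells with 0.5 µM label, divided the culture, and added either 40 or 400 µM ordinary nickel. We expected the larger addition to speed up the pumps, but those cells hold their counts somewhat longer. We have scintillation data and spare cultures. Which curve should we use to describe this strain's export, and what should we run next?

Radioactive efflux equals total metal efflux multiplied by the labeled fraction of the exportable pool. If unlabeled nickel floods that pool, counts can leave more slowly even while the pumps move just as much metal. The surplus may also inhibit the cells, so neither curve can be judged from counts alone.

Find the nickel concentration that halves the knockout's growth in your assay medium. Its parent's value could be far higher. Repeat with several chases, including your two and one near a tenth of that concentration, keeping a large excess over label. Measure total cellular nickel by ICP-MS before and after each.

Fit C(t) = C0 × exp(−kt), then compare k, k × C0 and the fraction retained, with unchased cells alongside. If 400 µM slows label loss while nickel content shoots up, call it overload and use a lower dose. Report a net tracer rate, without claiming that high nickel reduces total export.

This behavior is supported mainly by limited work on zinc, so those measurements must establish whether it explains your nickel curves.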